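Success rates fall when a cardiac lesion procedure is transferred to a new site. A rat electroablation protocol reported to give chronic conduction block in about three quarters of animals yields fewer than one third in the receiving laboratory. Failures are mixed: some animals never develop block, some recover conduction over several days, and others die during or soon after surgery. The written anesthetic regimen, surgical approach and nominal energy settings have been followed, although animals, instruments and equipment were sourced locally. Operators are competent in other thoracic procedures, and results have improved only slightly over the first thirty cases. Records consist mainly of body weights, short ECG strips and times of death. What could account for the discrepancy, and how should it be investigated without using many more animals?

The likeliest explanation is that the same nominal settings produce a different lesion with the local electrode and generator. Thirty cases with little improvement suggest a systematic difference. I'd consider these causes, in order:

- Energy delivery may differ through tip shape, diameter, exposed length, waveform or return pad contact. Incomplete injury gives temporary block, and repeat burns cause collateral damage. Match the original electrode first.

- Tip position, angle or depth may differ, since written methods convey these poorly. Exchange videos and fit a depth stop if the original penetrates.

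- Deaths may reflect bleeding, poor ventilation, hypothermia or slow escape rhythms. Energized needles can stick and tear the heart on withdrawal, and 2 mm blunt tips readily catch the aorta. Monitor oxygenation, temperature and ECG through recovery, with pacing available.

- Strain, age or sex may alter anatomy and tolerance, so match the original animals.

Start by sorting existing cases by failure type, operator, weight and time of death. Then compare local and borrowed original equipment on fresh tissue, measuring lesion depth, and check targeting with dye in cadavers.

Section any retained hearts. Misplaced lesions indicate targeting, shallow ones indicate delivery, and perforation indicates excessive depth or energy. Deaths despite good lesions point toward arrhythmia or supportive care. For torn needle tracks or aortic injury, try a polished, blunt tip about 0.8 mm across, resting on the surface between the fat pad and aorta. Results vary between labs, so check for both bleeding and lasting block.

Finally, test the corrected method in six to eight rats, with video, necropsies and ECGs through day 14. If it still fails, bring in the original operator, and confirm that their success rate counted deaths and late recoveries.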